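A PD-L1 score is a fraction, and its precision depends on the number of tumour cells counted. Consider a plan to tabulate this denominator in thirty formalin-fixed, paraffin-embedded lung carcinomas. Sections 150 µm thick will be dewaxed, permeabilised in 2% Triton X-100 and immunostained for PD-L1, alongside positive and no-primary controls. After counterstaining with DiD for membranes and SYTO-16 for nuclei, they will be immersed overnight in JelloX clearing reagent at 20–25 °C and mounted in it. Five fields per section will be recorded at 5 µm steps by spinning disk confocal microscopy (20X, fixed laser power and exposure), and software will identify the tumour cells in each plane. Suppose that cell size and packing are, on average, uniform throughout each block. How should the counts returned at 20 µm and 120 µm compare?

A confocal microscope isolates a plane by rejecting out-of-focus light, and its useful depth in tissue is limited mainly by scattering at boundaries between materials of different refractive index. Paraffin processing and detergent remove much of the lipid, and clearing replaces the water with a medium closer in index to the remaining protein. Light can then cross the section with little deflection.

Could enough scattering remain to merge neighbouring cells at 120 µm and lower the count? In uncleared tissue it probably would, since detail deteriorates within several tens of micrometres. Here, however, overnight immersion is ample for a section only 150 µm thick, mounting in the same reagent preserves the match, and 120 µm is a modest depth for cleared tissue at 20X. Tumour nuclei are also large targets, roughly 10 µm across, compared with lateral resolution of around a micrometre. Deep planes may be slightly dimmer at fixed exposure, but nuclei would have to fade into the background or blur over several micrometres before many were missed.

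The counts at 20 µm and 120 µm should therefore be about the same, with ordinary sampling variation between fields and no substantial trend across the thirty tumours. Each plane samples the same area and optical thickness of similarly packed tissue. Either depth supplies a comparable denominator, and hence similar counting precision for a given PD-L1 score.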